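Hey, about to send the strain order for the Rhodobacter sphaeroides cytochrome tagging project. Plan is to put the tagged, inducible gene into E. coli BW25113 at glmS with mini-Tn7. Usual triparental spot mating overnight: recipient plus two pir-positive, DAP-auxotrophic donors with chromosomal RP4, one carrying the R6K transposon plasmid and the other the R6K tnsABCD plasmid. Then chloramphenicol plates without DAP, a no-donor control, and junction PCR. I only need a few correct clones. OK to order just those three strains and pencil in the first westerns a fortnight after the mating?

Let me start with what could leave the plates empty. BW25113 is a K-12 strain with the usual attachment site downstream of glmS, and it lacks EcoKI restriction, so incoming DNA should survive. It has no pir, so neither plasmid replicates, but transient expression of tnsABCD is enough. Getting both plasmids into one cell lowers the yield, which hardly matters when you need only a few clones. The donors do need DAP in the mating spot, which I take to be part of your usual method.

Next, what could grow without being right? The transposon donor is chloramphenicol resistant, but it can't form colonies without DAP. Your no-donor plate covers spontaneous resistance in the recipient. Chromosomal RP4 can mobilize donor chromosome, and some such donors carry Mu, so an occasional odd transconjugant is possible. Those events, or integration of the whole plasmid, should be a minority beside TnsD-directed insertion, and you can simply pick other colonies.

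Could the junction PCR mislead, given that the donors are also E. coli and have glmS? The transposon and transposase start in separate strains, so there should be little insertion in the donors, and ordinary restreaking without DAP removes residual donor material anyway.

The cargo is inducible and single copy, which makes toxicity during construction unlikely. If it is a c-type cytochrome, haem attachment in aerobic E. coli could be poor, but that is a question about expression conditions and doesn't affect making the strain.

I see nothing here that calls for a change, and I'm fairly confident you'll get your clones. Order the three strains and pencil in the westerns. Mating, selection, restreaking and PCR should take about a week, so a fortnight leaves reasonable slack.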